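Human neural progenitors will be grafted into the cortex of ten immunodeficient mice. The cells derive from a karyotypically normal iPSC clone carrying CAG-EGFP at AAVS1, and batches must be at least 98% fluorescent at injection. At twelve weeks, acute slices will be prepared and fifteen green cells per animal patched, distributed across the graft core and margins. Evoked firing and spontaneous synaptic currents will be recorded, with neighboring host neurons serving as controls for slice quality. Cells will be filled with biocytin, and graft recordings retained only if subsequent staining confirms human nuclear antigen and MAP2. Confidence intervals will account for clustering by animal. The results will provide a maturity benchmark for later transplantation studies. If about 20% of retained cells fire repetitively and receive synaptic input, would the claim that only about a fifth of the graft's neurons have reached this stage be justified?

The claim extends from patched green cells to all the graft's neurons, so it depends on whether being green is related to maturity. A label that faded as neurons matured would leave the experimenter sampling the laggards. The only measurement of labeling is the 98% at injection, which describes progenitors twelve weeks before the recordings. What fraction of the resulting neurons can still be seen? The plan never finds out, because graft identity is checked only in cells picked for being green. Integration keeps the gene present without guaranteeing expression, and limited experimental evidence, rather than anything in this design, indicates that EGFP can fade during neuronal differentiation even at AAVS1. An underestimate of maturity is thus plausible, though its size is unknown.

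The same brains can supply the missing number. Neurons should be selected in sections by human nuclear antigen and MAP2 alone, and only then checked for EGFP bright enough to patch by. That must be native fluorescence, since antibody amplification would count cells invisible at the rig. If 95% are visible, the overall proportion lies between 19% and 24% before sampling error. If 70% are, it could be anywhere from 14% to 44%.

As planned, the study would not justify the claim. The 20% describes reporter-positive neurons, and it can become a benchmark for the graft only if coverage proves nearly complete.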